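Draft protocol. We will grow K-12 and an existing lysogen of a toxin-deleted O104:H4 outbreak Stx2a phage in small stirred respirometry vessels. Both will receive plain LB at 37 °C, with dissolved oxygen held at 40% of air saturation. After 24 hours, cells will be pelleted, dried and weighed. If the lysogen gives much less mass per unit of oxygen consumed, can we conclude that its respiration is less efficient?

Comments. Oxygen starvation would be most readers' concern, but the controller prevents it. However, consumption is summed over the whole run, while only cells intact at the end are weighed. When a latent resident destroys its hosts, their consumption stays on the books and their mass disappears. Prophage lysis would thus masquerade as wasteful respiration.

Lysogens of the intact outbreak phage can grow normally in LB, then crash to roughly 10-30% of the parent's final OD, probably through spontaneous induction. This doesn't extend to every Stx2a phage, and with your deletion and aeration it remains a suspicion to check.

1. Follow OD for all 24 hours, especially early stationary phase.
2. Compare phage-to-chromosome ratios by qPCR in the exponential starter and final whole culture, before pelleting.
3. If OD falls and the ratio soars, measure mass per unit of oxygen during exponential growth instead.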